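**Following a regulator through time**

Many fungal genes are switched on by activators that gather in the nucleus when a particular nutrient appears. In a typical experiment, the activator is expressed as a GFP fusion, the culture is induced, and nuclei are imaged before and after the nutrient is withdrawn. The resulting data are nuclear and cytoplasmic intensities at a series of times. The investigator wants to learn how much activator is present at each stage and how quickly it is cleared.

A microscope detects the tag whether or not the activator is attached. GFP is hard to digest and may go on shining after the rest of the fusion is gone. In many organisms it then diffuses through nuclear pores, but in Trichoderma reesei it appears to be largely retained. Bright nuclei in dark hyphae can therefore conceal a decline. **Any claim about amount or persistence needs a parallel Western blot that resolves the fusion from free GFP.**

1. Choose the tag orientation by testing both ends for rescue of a deletion strain. A poor choice can weaken function and cut the signal severalfold.
2. Whenever you take images, immediately freeze material from that culture. Prepare extracts in the cold with protease inhibitors.
3. Blot equal loads, around 20 µg, with anti-GFP. Do not trim away the region around 27 kDa, where the free tag runs.
4. Run three controls: untagged cells for antibody background, a much smaller load of GFP-only cells for the free tag, and a stable fusion for damage during extraction. Image the GFP-only cells to see how the tag distributes across the nuclear envelope.
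5. Measure bands below saturation. Normalize the full-length band to loading, and separately divide it by the total of all GFP-specific bands to obtain the intact fraction.
6. Accept fluorescence as a proxy while this fraction remains high. Otherwise rely on the full-length band, using nuclear extracts for nuclear amounts.
7. Compare with target transcripts. For turnover, stop translation with cycloheximide, beginning near 50 µM, and compare loss of the band with loss of fluorescence.

Early in induction, images may instead underestimate the protein, because GFP needs roughly half an hour to mature. The later overestimate has not been well quantified and depends on the protein, so check every fusion. Without a blot, report only that fluorescence persisted, adding that intact activator was unmeasured and might have declined.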